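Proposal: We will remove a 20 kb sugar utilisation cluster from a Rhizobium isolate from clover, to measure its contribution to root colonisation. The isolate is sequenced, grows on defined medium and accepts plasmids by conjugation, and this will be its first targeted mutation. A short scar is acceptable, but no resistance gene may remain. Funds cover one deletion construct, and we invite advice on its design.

Review: You are staking a single construct on a host whose recombination behaviour is unknown. The customary donor cannot replicate, so it has only a brief chance to integrate, and success in a relative doesn't guarantee that it will. In Agrobacterium, such donors work in some strains and give no crossovers in others, however many colonies are screened or however strong the counterselection. The cause is unexplained, so I can only suspect the same of your isolate. If it holds, the default choice would exhaust your funds without producing a mutant.

I recommend a replicating donor, although its record is short. First use existing plasmids to check that pVS1 replicates here and that sacB confers sucrose sensitivity, and plate untransformed cells on spectinomycin.

Because resistance will no longer signal integration, build in a way to tell replacement from persistence. Place spectinomycin resistance and sfGFP, bounded by direct FRT repeats, between 1 kb arms, with sacB and eforRed on the backbone. Grow about eight clones in liquid without antibiotics, then plate on your defined medium with spectinomycin and 10% sucrose. Discard red colonies, confirm green ones with primers beyond both arms, and excise the markers using an unstable Flp plasmid.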